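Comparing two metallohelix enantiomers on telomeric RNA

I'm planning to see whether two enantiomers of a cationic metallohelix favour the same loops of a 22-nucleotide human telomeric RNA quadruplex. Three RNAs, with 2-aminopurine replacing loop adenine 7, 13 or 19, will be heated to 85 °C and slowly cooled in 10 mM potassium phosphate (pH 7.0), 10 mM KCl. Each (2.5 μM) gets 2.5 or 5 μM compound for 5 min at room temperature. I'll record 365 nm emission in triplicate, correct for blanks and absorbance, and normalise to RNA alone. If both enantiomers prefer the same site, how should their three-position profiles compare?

The profiles should have the same shape, with the largest fluorescence change at the same position and a similar ranking of the other two. Their amplitudes may differ, because one enantiomer can bind more tightly or disturb the base more. Changes should generally grow from 2.5 to 5 μM unless binding is already saturated.

This follows because 2-aminopurine reports on its immediate surroundings. Nearby binding can brighten it by unstacking the base or quench it through contact, so compare the size of the change at each position.

Could the substitution give you a different fold? It would have to disrupt the guanine core or favour a competing topology. Telomeric RNA strongly prefers the parallel fold, your roughly 25 mM potassium supports it, and positions 7, 13 and 19 lie in external loops, outside the quartets. Any small local effect of the label is also presented to both enantiomers, since they meet the same three RNAs. Matching profiles would therefore support a shared loop preference, while clearly different rankings would point to different sites or binding geometries.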